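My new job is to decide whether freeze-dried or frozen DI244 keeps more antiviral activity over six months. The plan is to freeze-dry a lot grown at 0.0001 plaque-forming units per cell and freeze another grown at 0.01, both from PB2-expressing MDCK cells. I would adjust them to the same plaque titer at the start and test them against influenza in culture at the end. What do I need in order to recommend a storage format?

The two formats would start with lots made at different multiplicities. Production at 0.0001 gives normal titers but over tenfold weaker suppression, so I would blame drying for a weakness already there. I need one potent lot, made at 0.01, for both. I'll test 125 μL per million ordinary MDCK cells against standard virus at multiplicity 0.01, with a medium-only control, and plaque the 24-hour output on ordinary cells. Once it suppresses strongly, I'll split it, repeat that assay after storage, and recommend the format that retains more suppression.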